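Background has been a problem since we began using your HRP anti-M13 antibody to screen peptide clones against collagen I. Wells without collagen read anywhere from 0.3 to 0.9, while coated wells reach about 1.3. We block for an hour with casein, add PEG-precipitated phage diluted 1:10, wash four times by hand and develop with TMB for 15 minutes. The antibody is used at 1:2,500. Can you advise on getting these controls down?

The likeliest cause is too much phage combined with too little washing. A 1:10 dilution of a PEG stock can contain 10^12 particles per mL or more, enough to stick to blocked plastic, and differences in yield could explain your variable controls. Spin the stocks for five minutes at full microfuge speed to remove aggregates, then test 1:100, 1:1,000 and 1:10,000 in casein with 0.05% Tween 20. Wash six to eight times with 300 µL of PBS containing 0.1% Tween after both the phage and antibody steps, tapping the plate out firmly.

The antibody concentration may also be contributing. Try 1:5,000 and 1:10,000 in blocking buffer, and stop the TMB when the coated wells are medium blue, often at five to ten minutes. Shorter development lowers both readings, so judge improvement by the ratio of coated to uncoated signal.

You can separate these causes on one plate. Run your best clone and your highest-background clone through the dilutions, with and without collagen. Include wells without phage, and wells with insert-free or unrelated phage at matching titers. Color without phage points to the antibody or substrate, and a TMB-only well will distinguish those. Background with every phage indicates excess particles or incomplete blocking. If only certain clones give background at equal titers, their peptide fusions probably bind plastic or casein.

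If dilution and washing are not enough, fill the wells completely with blocker for two hours, compare casein with 3% BSA, and preincubate the phage in the same blocker for 30 minutes. Avoid gelatin, which is derived from collagen and may compete for your binders. If your vector is an antibody phagemid, its long tagged linker can make a short hydrophobic peptide look sticky even when control phage are clean, so retest one or two such clones with just three alanines between peptide and p3. Clones that still bind both surfaces equally are best dropped. If most do, repeat the last panning round with depletion on blocked wells and a different blocker.

Aim for controls below about 0.15 and at least fivefold more signal on collagen, then screen all clones at the same titer, typically 10^9 to 10^10 particles per well.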